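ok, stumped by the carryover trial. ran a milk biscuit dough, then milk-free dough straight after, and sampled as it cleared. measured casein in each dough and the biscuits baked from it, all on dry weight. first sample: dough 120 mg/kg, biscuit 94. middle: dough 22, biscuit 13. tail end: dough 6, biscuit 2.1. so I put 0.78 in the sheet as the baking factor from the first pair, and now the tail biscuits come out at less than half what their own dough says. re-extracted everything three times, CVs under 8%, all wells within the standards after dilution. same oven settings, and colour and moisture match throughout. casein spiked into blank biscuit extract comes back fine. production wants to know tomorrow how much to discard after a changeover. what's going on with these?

Your baking factor appears to depend on concentration. The pairs give 0.78, 0.59 and 0.35, so the first cannot be applied to the tail. Your repeats, matched bake and extract spike argue against imprecision, oven variation and assay interference, but that spike doesn't test extraction from baked biscuit.

These are the explanations I'd consider, in order:

1. Baking leaves a larger share of casein unextractable or unrecognised at low levels. The milk is still there and may still be allergenic, so the lower biscuit result doesn't justify discarding less. Try the kit's heated or reducing extraction for processed foods, if it has one. A rise relative to the dough supports poor extraction.
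2. The dough and biscuit samples may not represent the same material. With carryover falling quickly, biscuits from slightly later dough would read low, and re-extraction would just repeat that. Split one well-mixed dough sample and bake half. If the ratio recovers, the pairing was responsible.

For tomorrow, remove the 0.78 and base the discard on the dough results, converted to finished biscuit weight with no credit for baking loss. Convert casein to total milk protein if your limit requires it, multiplying by about 1.25 for ordinary milk ingredients. Your tail dough is then about 7.5 mg/kg milk protein on dry weight.

Compare that with your action limit. If it exceeds the limit, this trial hasn't reached a safe cutoff, so production should hold subsequent product for testing or do a validated clean. If it is comfortably below, provisionally discard everything through that sampling point plus a margin. A milk-free claim would generally need no detectable milk, which even your tail biscuits fail.

Next time, sample well beyond this tail, record the kilograms passed at each point, and cover three changeovers, since trapped dough can break loose late. Also bake known doughs at about 2, 6, 20 and 120 mg/kg together to establish recovery near your limit.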